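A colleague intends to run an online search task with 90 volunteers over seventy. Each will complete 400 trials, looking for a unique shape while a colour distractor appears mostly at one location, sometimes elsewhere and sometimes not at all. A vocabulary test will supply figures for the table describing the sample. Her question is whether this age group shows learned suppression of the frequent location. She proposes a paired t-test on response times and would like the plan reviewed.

The natural first move is to compare rare-location and frequent-location response times directly, and here that is the right one.

That subtraction causes trouble when it is used to say who suppresses more than whom. With an online session of this length, individual scores are unreliable, more so once outliers are set aside, and they correlate with capture calculated from the same trials. If she were relating suppression to vocabulary, she would need to estimate reliability with and without outliers before interpreting anything. But vocabulary only describes her sample, and her hypothesis concerns the mean of one group. Learned suppression is robust at that level, and the paired test already counts noisy individual scores in its error term. She needs neither a reliability threshold nor an adjustment for capture.

I would have her proceed as follows.

1. Counterbalance the frequent location across volunteers, so that a generally easy screen position cannot pass for learning.
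2. Fix the exclusion rules in advance, covering incorrect responses, implausible times and volunteers performing near chance, and apply them equally across conditions.
3. Calculate each volunteer's mean correct response time for frequent-location, rare-location and distractor-absent trials.
4. Subtract the frequent-location mean from the rare-location mean for each person.
5. Divide the average of these differences by its standard error, which is their standard deviation over √n. Compare the result with a t distribution on n − 1 degrees of freedom.
6. Report the average difference and its 95% confidence interval, together with the three condition means and error rates, so that readers can see whether speed was traded for accuracy.

An interval wholly above zero will support the conclusion that this age group learns to suppress the frequent location. I approve the plan, and she should run the paired test as proposed.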